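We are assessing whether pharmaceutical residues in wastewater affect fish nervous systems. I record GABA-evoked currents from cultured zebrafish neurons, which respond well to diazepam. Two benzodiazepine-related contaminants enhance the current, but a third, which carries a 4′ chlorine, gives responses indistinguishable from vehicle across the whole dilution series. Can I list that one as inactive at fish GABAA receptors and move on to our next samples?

First check whether benzodiazepine-site potentiation is balancing inhibition elsewhere, because your recordings show only the net effect. Using EC10 GABA, test 1–3000 nM contaminant with and without pre-applied 3 µM flumazenil, after confirming that flumazenil abolishes diazepam's effect in these neurons.

Look for currents below the GABA-plus-flumazenil baseline. Normalize to that baseline, correct against time-matched controls, and use at least four independent cultures. Concentration-dependent inhibition with a plateau confidence interval excluding 1 rules out "inactive." The chlorine raises suspicion, but evidence for masking comes from one receptor subtype, so fish neurons may differ.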